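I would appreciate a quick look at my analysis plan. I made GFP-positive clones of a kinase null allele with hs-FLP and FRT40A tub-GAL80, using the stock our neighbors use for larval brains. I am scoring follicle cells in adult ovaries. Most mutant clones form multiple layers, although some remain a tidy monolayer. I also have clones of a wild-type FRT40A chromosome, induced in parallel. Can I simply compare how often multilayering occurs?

Yes, go ahead with that comparison. Your neighbors have an extra worry, because larval central brain neuroblasts can heritably turn off tub-GAL80 and produce green lineages that are still heterozygous. You are scoring ovaries, and that background has not been detected in gonads, so the usual reading of GFP is reasonable.

Score coded images, match egg chamber stage and time since induction, and treat each female as a replicate. Keep the monolayered clones in the denominator, and report both frequencies with confidence intervals. No adjustment for silencing is called for.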